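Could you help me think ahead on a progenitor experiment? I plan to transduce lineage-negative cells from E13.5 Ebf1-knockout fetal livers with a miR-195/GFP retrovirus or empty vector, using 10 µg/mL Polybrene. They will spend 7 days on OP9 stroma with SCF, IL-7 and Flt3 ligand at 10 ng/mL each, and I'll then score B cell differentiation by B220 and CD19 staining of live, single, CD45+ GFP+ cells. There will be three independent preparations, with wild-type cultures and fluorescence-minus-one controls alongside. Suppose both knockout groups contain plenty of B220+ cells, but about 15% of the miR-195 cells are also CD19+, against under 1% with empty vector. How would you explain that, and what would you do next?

Without EBF1, lymphoid progenitors can grow on OP9 and express B220, but they fail to activate Pax5 and the rest of the B cell programme. Cd19 is a direct Pax5 target, so CD19 marks passage through this block, whereas B220 does not.

Your result would therefore indicate that miR-195 partially bypasses the requirement for EBF1, allowing some cells to reach a pro-B-like stage. Could it just be switching on CD19 alone? That is unlikely. MicroRNAs mainly repress their targets, and Cd19 in these progenitors is transcriptionally silent, so there is little message to release from repression. Turning it on should require a change in the upstream regulators, which is the effect you are looking for. The empty-vector cells share the Polybrene, stroma and cytokines, so a difference of 15% versus under 1% across three preparations is attributable to miR-195.

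Next, I would find out how far the rescue goes. Sort GFP+ CD19+ cells and compare them with empty-vector cells and wild-type pro-B cells for Pax5, Cd79a, Vpreb1, Igll1 and Rag1 expression, IgH rearrangement and cytoplasmic µ chain. Record absolute cell numbers to see how much expansion contributes, then extend the cultures or transplant the cells to look for surface IgM. For the mechanism, look for transcripts with miR-195 seed sites that fall soon after transduction, confirm them with 3′ UTR reporters, and test whether knocking them down reproduces the rescue.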